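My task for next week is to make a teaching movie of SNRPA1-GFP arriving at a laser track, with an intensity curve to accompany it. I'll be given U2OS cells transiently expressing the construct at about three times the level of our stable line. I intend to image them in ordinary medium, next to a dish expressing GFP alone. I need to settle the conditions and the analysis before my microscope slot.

Whether SNRPA1-GFP makes a visible stripe in U2OS cells depends on how it is expressed and how the cells are treated. The stable line shows little or nothing unless transcription or splicing is inhibited. My cells, though, will be transient transfectants at about threefold that level, within the two- to fourfold range that gives a detectable stripe without drugs. Ordinary medium will do.

I'll save a pre-damage image and note the brightness of each nucleus, then fire the laser and start recording immediately. The GFP dish gets exactly the same settings and should show no accumulation.

For the curve, I'll remove background, express the track intensity relative to its starting value, and divide by the corresponding ratio for the entire nucleus. An undamaged patch will tell me how large a rise above one must be to count.

The movie only has to show the tagged protein arriving. I'll go ahead without pretreatment and caption it as recruitment of transiently expressed SNRPA1-GFP.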